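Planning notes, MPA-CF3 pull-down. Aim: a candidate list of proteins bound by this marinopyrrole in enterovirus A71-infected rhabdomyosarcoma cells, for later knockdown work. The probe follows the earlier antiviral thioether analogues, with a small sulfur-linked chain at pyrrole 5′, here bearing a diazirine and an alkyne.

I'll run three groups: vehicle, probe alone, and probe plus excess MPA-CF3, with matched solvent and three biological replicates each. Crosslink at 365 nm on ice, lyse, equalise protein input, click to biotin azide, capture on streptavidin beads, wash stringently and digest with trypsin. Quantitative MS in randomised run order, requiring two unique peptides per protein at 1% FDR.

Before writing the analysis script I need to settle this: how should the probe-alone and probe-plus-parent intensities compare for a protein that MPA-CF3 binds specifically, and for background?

Competitive photoaffinity profiling works best with soluble ligands whose probes share their binding sites, and whose excess changes little except site occupancy. The earlier antiviral thioethers make the 5′ attachment reasonable, although any target that cannot tolerate the chain will be missed.

The method also assumes that the competitor does not shade the diazirine. Marinopyrroles have conjugated aroyl groups that can absorb near 365 nm. As a rough estimate, an extinction coefficient of 10,000 per molar per centimetre at 100 µM over 1 mm gives an absorbance of 0.1, or about 20% attenuation. That falls well short of mimicking severalfold competition, and washing before irradiation reduces it further.

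Lipophilicity is the other consideration. The probe will probably label some membrane proteins simply by partitioning beside them. Such partitioning is generally not saturable, so the parent should leave it largely unchanged. Aggregation or cell injury at high parent concentrations could reduce labelling, but would tend to shift probe-enriched proteins broadly, which can be checked before normalisation.

A specifically bound protein should therefore be high with probe alone, markedly lower with probe plus parent, and low or absent with vehicle. Nonspecifically photolabelled proteins should exceed vehicle but be about equal in both probe groups, while bead binders and endogenously biotinylated proteins should be similar in all three. The script should require both enrichment over vehicle and a positive log2 ratio of probe alone to probe plus parent, with at least 1 as a reasonable starting cutoff. Proteins consistently detected with probe alone but missing after competition should be retained as candidates.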